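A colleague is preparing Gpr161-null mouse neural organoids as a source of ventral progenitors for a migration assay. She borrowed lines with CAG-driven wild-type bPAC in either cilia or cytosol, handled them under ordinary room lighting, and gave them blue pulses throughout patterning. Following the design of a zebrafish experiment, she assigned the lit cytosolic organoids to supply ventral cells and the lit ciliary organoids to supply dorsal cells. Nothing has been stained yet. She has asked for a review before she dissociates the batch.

Take the ventral cells from the parental mutant, and regard both illuminated lines as dorsalising treatments until shown otherwise. The zebrafish design assumes that cytosolic cAMP leaves Hedgehog signalling alone. In human GPR161-null forebrain organoids, however, prolonged cAMP elevation suppresses ventral fate whether it comes from ciliary bPAC, cytosolic bPAC or forskolin. Sustained production may overwhelm the separation between compartments, though that explanation is untested. Her two supposedly contrasting populations could therefore both be largely dorsal. The human evidence is limited and mouse tissue may differ, so she should check as follows.

1. Rank the cultures by cyclase activity before location. Expect the parent to be most ventral, dark low-leak lines to be similar or somewhat less so, and both lit lines to be least ventral.

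2. Treat parental organoids with continuous 500 nM forskolin alongside vehicle controls. If they become dorsal, plan on the cytosolic cyclase doing the same.

3. Switch to bPAC(F198Y) for future batches, because the wild-type enzyme leaks enough to shift fate in darkness. Handle cultures under 660 nm light, and compare each dark line with its parent.

4. Begin with 100 ms pulses at 470 nm every two minutes, as 500 ms pulses can impair viability. Illuminate some cultures without bPAC too.

5. For each construct, subtract the ventral fraction in light from that in darkness. Compare these changes by a construct-by-light interaction with a confidence interval. Ciliary rescue alone shows only sufficiency. If she needs specificity, she should reduce light or expression while measuring cAMP in both compartments.

6. Stain siblings before dissociating anything, including the present batch. Score PAX6 separately from NKX2.1 and NKX2.2, since they need not move in opposite directions. Add FOXA2 and GSX2 to identify the region, because ventral tissue with FOXA2 and little GSX2 may be hypothalamus-like even under a telencephalic protocol.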